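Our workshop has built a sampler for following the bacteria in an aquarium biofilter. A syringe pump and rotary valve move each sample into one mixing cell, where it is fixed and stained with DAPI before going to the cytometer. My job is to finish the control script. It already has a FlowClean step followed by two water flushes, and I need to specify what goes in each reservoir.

Every sample will incubate where cleaner has just been, so traces of protease and detergent could act on it. Despite two flushes, FlowClean at full strength or 10% can alter DAPI patterns, and full strength hardly beats water at clearing cells. I will specify one part FlowClean to 99 parts ultrapure water, pumped through everything the sample touches, with ultrapure water for both flushes. I should plan for roughly 1–4% carryover, since 0.1% is unrealistic. Our plumbing is untested, so I will confirm this with water blanks and compare fingerprints with manual preparations.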